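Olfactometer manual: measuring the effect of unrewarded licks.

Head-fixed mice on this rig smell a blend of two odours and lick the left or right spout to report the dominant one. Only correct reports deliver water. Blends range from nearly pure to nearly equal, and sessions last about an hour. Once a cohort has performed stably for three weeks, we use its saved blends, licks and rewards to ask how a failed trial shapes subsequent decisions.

1. Plan to draw your conclusion from trials on which the mouse was using the odour. A mouse that drifts off and licks one spout fails about half the time, repeating itself throughout. Mixing these periods in can flip the estimated effect from switching to repeating. Discarding the final minutes leaves earlier periods untouched.

2. Prepare seven lags inside each session before removing anything, so that distant trials never become neighbours. Score right as +1 and left as −1. Put each past choice in win_k if it paid and err_k if it failed, with zero in the other column.

3. Obtain each mouse's baseline from logit P(right) = session bias + blend terms + Σ(a_k·win_k + b_k·err_k). A b_k below zero means avoiding the failed spout.

4. Look for two symptoms: a positive plateau of error weights across lags, and repeats becoming likelier as failures accumulate. A sustained spout preference produces both.

5. Infer engagement trial by trial with a GLM-HMM, which lets the mouse move between hidden states with their own logistic blend and bias weights. Fit one through four states from several starting points and select by held-out session likelihood to limit overfitting. Each spout may need its own disengaged state. If a single state does as well and neither symptom appears, the baseline suffices.

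6. Recognise engagement by sharp dependence on blend and near-perfect choices on easy blends. Require a posterior of 0.8 to exclude ambiguous trials, then try 0.7 and 0.9.

7. Rerun the regression on each class, and recheck both symptoms in the engaged class. Present engaged, disengaged and baseline weights with between-mouse intervals and error counts, which show how much precision remains.

8. Send simulated mice with state changes but no history dependence through every step. Selection alone can produce apparent switching, so your estimate must stand out from theirs. Evidence for reversal comes from a single task, so accept whichever sign survives.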